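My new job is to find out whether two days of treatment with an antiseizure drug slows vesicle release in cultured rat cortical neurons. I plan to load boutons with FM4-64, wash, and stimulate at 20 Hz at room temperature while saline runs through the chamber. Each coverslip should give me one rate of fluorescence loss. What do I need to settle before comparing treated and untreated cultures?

Normally I would read dye loss in flowing saline as exocytosis, but that assumes the flow removes released dye promptly. It may not. In mouse hippocampal cultures at 20 Hz, FM4-64 fades faster with the scavenger Captisol present, keeping pace with FM2-10, which leaves membranes far more readily. That rests on qualitative curve comparisons, labs get different results, and it isn't established for rat cortex, so I need my own check.

I'll interleave four conditions at my working frequency and temperature: FM4-64 loaded at 15 μM and FM2-10 loaded at 100 μM, each with and without 1 mM Captisol throughout the wash and destaining. Each dye gets its own filters, and I'll compare the fraction lost per second.

If FM2-10 is still faster with Captisol, clearance needs improving first. If Captisol accelerates both dyes, I'll test release separately with a pHluorin reporter. If all four agree, plain saline will do. If Captisol lifts FM4-64 to an unchanged FM2-10 rate, it goes into every run, treated and untreated alike.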